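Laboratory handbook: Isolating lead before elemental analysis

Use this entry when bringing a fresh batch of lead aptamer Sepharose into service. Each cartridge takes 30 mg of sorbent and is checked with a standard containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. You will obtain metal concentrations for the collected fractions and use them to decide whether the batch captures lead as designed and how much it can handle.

Lead recovered from a DNA sorbent includes whatever stuck to the backbone and support. Dilute buffers and dilute monovalent salts leave that background high, so simply avoiding competing ions exaggerates recognition. Steps 1 and 4 matter most.

1. **Make 5 mM MgCl₂ at pH 6.0**, using 1.02 g of hexahydrate per litre. It suppresses the background, probably by filling nonspecific sites. Retest any additive, since mixtures can fail even with magnesium present.
2. **Set up a parallel control** bearing poly-T or alternating guanine and thymine. Clean separation alone cannot establish recognition, and a scrambled aptamer is unsuitable because it keeps neighbouring guanines.
3. **Condition with 5 mL and load 1 mL of standard**, both in this medium at 4 °C. Conditioning clears storage solution and EDTA. Verify the standard's pH, as it is unbuffered.
4. **Wash with 5 mL of medium at 4 °C.** One millilitre distinguishes aptamer from control less clearly. Losses without cooling are unmeasured, so compare fractions at both temperatures before dropping it.
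5. **Elute at room temperature** using three 250 µL additions of 1 mM EDTA, pH 6.0, each held for seven minutes. Lead leaves slowly, and continuous flow needs around 5 mL.
6. **Assay each metal in every fraction**, because steady lead recovery does not prove competitors were removed. Calculate percentage recovery as 100 × concentration × fraction volume / mass loaded.
7. **Judge the eluates together.** Expect approximately 80% of the lead from the aptamer, a tenth from the control, and below 15% of the other metals. A high control calls for more washing or another look at the medium.
8. **Increase the load until recovery declines.** Usable capacity depends on the aptamer and is roughly 250–600 ng.

Copper binds both sorbents and will accompany lead. For another target or support, screen media afresh against competing ions and control DNA.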